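How much of a result belongs to the stock it was obtained in?

Plant pathologists classify blackleg fungus by the lesions it makes on canola carrying a resistance gene. Some canola backgrounds weaken that resistance, nobody knows how, so a fungus that the gene recognises appears to have overcome it.

Immunologists test tuberculosis antibodies in mice given human antibody receptors. For unexplained reasons, these mice can carry unusually few lung bacteria at two weeks without any treatment, which may make protection harder to see. In each case the test organism brings a trait nobody ordered.

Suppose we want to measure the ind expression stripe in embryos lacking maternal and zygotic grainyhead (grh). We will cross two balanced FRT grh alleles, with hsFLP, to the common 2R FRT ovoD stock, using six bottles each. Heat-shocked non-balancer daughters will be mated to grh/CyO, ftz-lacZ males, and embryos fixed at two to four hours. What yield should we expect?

Like the canola and the mice, the ovoD stock is being taken as neutral apart from its advertised feature. The analogy only prompts suspicion, but the particular defect is known: this chromosome is lethal over grh alleles, probably because the transgene interrupts grh. Expect essentially no mothers, and hence no embryos, from two perfectly good alleles. Changing the timing, which helps with the mice, cannot help here.

1. Cross hsFLP; FRT42D grh/CyO virgins to FRT42D ubi-GFP males.
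2. Give larvae one to two hours at 37°C on two consecutive days.
3. Mate non-balancer virgins to the heterozygous males, which must lack GFP.
4. Hand-pick GFP-negative embryos before fixation, expecting few. Unshocked mothers should lay essentially none.
5. Check that half the picked embryos show lacZ stripes. The reporter may go undetected without maternal grh, so if few do, validate another marker or record zygotic genotype as unknown.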